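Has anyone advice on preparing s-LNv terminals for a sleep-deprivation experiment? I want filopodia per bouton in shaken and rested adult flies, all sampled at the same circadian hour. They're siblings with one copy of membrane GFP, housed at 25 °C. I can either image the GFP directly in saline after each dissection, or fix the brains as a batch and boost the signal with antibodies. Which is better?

Best answer. With clock neurons everyone asks about time of day, but your shared sampling hour covers that.

What matters more is that one route gains brightness by first putting a fragile object through a treatment. Amplification can only reveal what remains, and the narrowest membrane projections may not remain, probably because preservation fails to stabilise them.

Your batch would give bright, convincing arbors with too few filopodia. Any change caused by lost sleep could shrink or disappear, leaving a false negative.

Go with saline. Living s-LNv boutons have numerous thin filopodia that fixation removes and antibodies cannot recover. Stagger the deprivation and dissections, alternating groups over several days so that everything stays in one narrow circadian window. Avoid pulling on the dorsal brain, lay it on poly-lysine-coated glass with its back towards a water-immersion objective, and try to complete the stack within about 15 minutes. Count blind, taking each brain as one replicate. Keep the same reporter dose in both groups and make sure the shaker doesn't warm its flies, because membrane reporters and temperature may both influence remodelling.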